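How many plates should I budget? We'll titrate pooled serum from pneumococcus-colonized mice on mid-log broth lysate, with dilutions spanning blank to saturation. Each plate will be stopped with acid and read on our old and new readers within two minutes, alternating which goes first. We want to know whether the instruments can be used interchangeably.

Colour drift needn't trouble you, given the short interval and alternating order. I did pause over the coating, whose growth state differs from the one that induced the antibodies. Such mismatches can leave antibodies without targets, which is probably why carriage sera react less with broth lysate than with lysate of a good biofilm. Anyone judging the response itself should coat with both before accepting a null result.

To mislead you, though, the missing signal would have to affect your comparison. Both readers see the very same wells, across the full absorbance range, so antibody that never bound is equally absent for each.

Keep the broth lysate. Start with three plates on separate days, with duplicate dilutions. Plot each well's difference between readers against its mean, and judge that against a tolerance chosen beforehand.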